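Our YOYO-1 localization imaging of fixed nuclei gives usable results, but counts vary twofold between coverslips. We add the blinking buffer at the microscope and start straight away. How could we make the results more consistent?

You are probably imaging at different points in the buffer's reaction. With glucose oxidase, oxygen and pH keep falling after mixing, and YOYO-1 blinking follows them.

1. Mix the buffer fresh for each coverslip, use a fixed volume, and seal the same way every time. Avoid aged or pre-acidified buffer, since an abrupt pH drop can shrink fixed nuclei and cut counts.
2. Wait before acquiring. Record short movies every 15 to 20 minutes on a test coverslip, using fresh fields, and adopt the delay at which counts plateau. Expect three to five hours in PBS, so stagger mounting at the bench.
3. Check the final pH on a parallel sample, aiming for about 3.7 for low pH blinking.
4. Fix the dye concentration, staining time, laser power and frame count, and use single-use dye aliquots.

If counts still vary at matched times, suspect staining or cell density. Run controls in every session, and subsample to equal localization density before comparing structure.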